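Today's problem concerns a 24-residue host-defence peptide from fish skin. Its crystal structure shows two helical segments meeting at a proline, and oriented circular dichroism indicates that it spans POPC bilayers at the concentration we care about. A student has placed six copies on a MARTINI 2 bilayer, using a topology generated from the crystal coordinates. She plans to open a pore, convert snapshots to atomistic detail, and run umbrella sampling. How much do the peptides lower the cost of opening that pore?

Before she runs anything, she should label every residue helical, including the proline. In MARTINI 2, secondary structure is an input, so it must describe the peptide in the pore.

Why not trust the crystal? A turn label removes helical dihedral restraints, and one such residue can let the peptide enter the pore folded into a U. That shape supports the pore poorly and can take microseconds to straighten. Her atomistic windows last about 50 ns, so they inherit it. Her answer could be tens of kJ/mol too high while looking perfectly converged. A straight helix, however, remains free to bend after backmapping.

With the new topology, she should hold a narrow defect open for 5 µs so that peptides line it, widen it gradually, and equilibrate each window for 500 ns. She should count spanning and U-shaped copies before and after conversion, then compare three replicas with a bare bilayer.

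The evidence is narrow, and laboratories report mixed results. Test this on your own peptide by running the hinged version too, if you can afford it, and reporting it separately.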